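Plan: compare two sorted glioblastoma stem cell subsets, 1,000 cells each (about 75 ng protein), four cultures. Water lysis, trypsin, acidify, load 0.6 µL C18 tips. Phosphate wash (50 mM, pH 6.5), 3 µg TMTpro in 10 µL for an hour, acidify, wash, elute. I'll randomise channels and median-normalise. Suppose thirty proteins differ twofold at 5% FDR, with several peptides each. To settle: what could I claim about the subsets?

The obvious reading is that the subsets differ about twofold in the relative abundance of these thirty proteins.

A fixed tag dose could undermine this if one subset yielded more peptide and so labelled differently. Roughly, 75 ng of digest carries 0.1 nmol of amines, while 3 µg of TMTpro is 7 nmol, about a seventyfold excess. Even a severalfold larger sample would barely deplete it. The fraction labelled therefore depends on reagent concentration, pH and time, which all samples share. The same applies to side reactions on serine, threonine and histidine, which the mildly acidic pH also restrains. Median normalisation removes overall yield differences, and a labelling quirk is unlikely to shift several peptides from one protein twofold together.

The reading holds. I can claim that these thirty proteins differ about twofold between the subsets across the four cultures, relative to overall protein content, with perhaps one or two false discoveries expected. They are candidate subset markers, and I can report each with its direction and fold change.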